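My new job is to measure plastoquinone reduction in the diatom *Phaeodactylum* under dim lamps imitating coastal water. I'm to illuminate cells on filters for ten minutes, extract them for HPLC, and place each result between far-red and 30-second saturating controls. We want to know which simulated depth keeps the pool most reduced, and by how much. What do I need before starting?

I need to test that upper control. Filtered, photoautotrophic *Chlamydomonas* reaches about two-thirds reduction of total plastoquinone after five minutes of weak white light favoring photosystem II, but only half after saturation, even with DBMIB. That's known for one CO₂-supplemented strain, and my diatom may differ.

I'll halve each culture, equalize handling time, and compare saturation with ten minutes of my most reducing lamp. If the lamp is consistently higher, the control isn't my limit, and I'll try reporting plastoquinol over total plastoquinone first. Either way, my scaled values stay unclipped.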